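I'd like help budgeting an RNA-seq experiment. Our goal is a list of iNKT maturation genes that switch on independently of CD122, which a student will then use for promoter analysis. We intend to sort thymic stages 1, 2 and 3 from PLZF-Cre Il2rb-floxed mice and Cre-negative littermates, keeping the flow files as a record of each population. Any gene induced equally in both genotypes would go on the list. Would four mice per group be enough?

More replicates would not make that list valid. PLZF-Cre deletes Il2rb late and in only some iNKT cells, and even deleted mature cells retain some CD122. The populations will look normal, unlike those of germline knockouts. A gene could be induced equally simply because both genotypes had enough receptor at the time, and your student would be searching a list contaminated with CD122-dependent genes.

Spend the first part of the budget on flow cytometry. Measure CD122 intensity at stages 0 through 3, including littermates and a background stain. At each expressing stage, divide the background-subtracted conditional signal by the background-subtracted littermate signal. If your allele reports deletion, do this separately for deleted and undeleted cells.

Include CD4-Cre Il2rb-floxed mice, since an earlier driver is a sensible first attempt at fuller loss. If nearly all their cells lack CD122 before the transitions you want, and enough remain to sort, sequence that cross. Otherwise, drop the claim of independence and redesign the project around genes sensitive to reduced CD122.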